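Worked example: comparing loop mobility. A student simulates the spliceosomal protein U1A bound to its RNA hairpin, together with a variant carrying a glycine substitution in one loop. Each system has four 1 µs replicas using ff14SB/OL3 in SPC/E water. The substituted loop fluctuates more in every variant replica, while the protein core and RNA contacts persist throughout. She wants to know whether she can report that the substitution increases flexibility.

Extra motion can be damage caused by the water model. This concern arises when ff19SB/OL3 is paired with polarizable O3P, which can unravel protein loops, or when microsecond runs in OPC lose interface or RNA tertiary contacts. Here both systems use ff14SB/OL3 in SPC/E, which largely preserves such structures, and the contacts have held. The ordinary interpretation therefore applies. The student should align on the protein core, calculate per-residue fluctuations for each replica, and report the mean difference with its spread as a prediction that the substitution loosens the loop.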